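One night in rich medium can restore full-length protein to sickly yeast living on two overlapping halves of an essential gene, probably because recombinants outgrow them. Likewise, wrinkly bacteria that overproduce biofilm matrix can gain a large smooth minority within two days, probably mutants spared the expense. In both, growth separates the cells we labeled from those we measure, and gives better growers time to spread.

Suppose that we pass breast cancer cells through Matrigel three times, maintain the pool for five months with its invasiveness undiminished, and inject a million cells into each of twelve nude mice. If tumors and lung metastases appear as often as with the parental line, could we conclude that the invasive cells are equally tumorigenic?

The mouse supplies that interval of growth, and parental-like cells correspond to the repaired yeast and smooth bacteria. They need no mutation, however, since enrichment leaves them behind, so fewer passages won't ensure purity. Their outgrowth would exaggerate the invasive cells' tumorigenicity.

A line can stay invasive for months while parental-like cells produce nearly all its lesions. This result would show only that the mixture forms tumors. To say more:

1. Find a heritable distinguishing marker by DNA-content flow cytometry and copy-number profiling.
2. Measure each subpopulation's share of the injected batch.
3. Repeat on unfixed tissue from every tumor and metastasis, excluding mouse nuclei.
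4. Confirm ancestry with a second marker, and credit only the populations recovered.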